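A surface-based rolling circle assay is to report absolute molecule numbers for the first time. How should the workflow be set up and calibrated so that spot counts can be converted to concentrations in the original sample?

Calibrate with standards of known concentration taken through the entire workflow in the sample matrix, because only a fraction of molecules survive extraction, ligate, bind and become visible spots. Assign the stock concentration independently, ideally by digital PCR for nucleic acids.

Before calibrating, check that products appear as single spots. On streptavidin-coated glass, ordinary buffer tends to give faint, irregular products that get missed or counted more than once. Include 15% PEG 4000 during amplification to get about one bright, round spot per captured circle. Other surfaces may not benefit, so compare 0, 10, 15 and 20% by count, brightness and roundness.

Run six to eight levels in triplicate, plus matrix blanks. Fix the volumes, well area, incubation times and analysis settings. Image at least ten predetermined positions per well, since deposition is rarely uniform, and aim for 400 or more spots in total, which gives about 5% counting error. Dilute samples when overlapping spots start to flatten the response.

Fit spots per square millimetre against input concentration using weighted regression over the linear range. Sample concentration is then the blank-subtracted density divided by the slope, multiplied by any dilution that the standards did not undergo. Do not correct again for losses already captured by the curve.

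Validate over at least three days, checking spike recovery, typically 80 to 120%, and agreement between dilutions of real samples. Establish the detection limit with about twenty blanks and low-level replicates, and set the quantification limit where the CV stays within 20%.

Put a blank, a calibrator and a premade circle control on every slide, and recalibrate with new lots. If recovery varies between samples, add a distinguishable internal standard before extraction. Report concentrations with uncertainty that includes the standard's assigned value.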